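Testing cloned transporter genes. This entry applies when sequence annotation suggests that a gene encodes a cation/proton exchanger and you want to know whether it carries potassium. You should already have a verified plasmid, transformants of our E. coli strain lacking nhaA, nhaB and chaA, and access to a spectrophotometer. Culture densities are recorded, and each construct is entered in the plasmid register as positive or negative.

Density differences arise because a working antiporter imports protons in exchange for potassium, permitting growth in alkali. The usual 87 mM KCl blurs them by letting negatives grow at pH 8.0, while pH 8.5 can stop positives.

1. **Omit KCl and buffer at pH 8.0.** Per litre, combine 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid, and titrate with Tris base. Avoid NaCl, NaOH and KOH, which add interfering cations.
2. Include empty vector, a known K⁺/H⁺ antiporter and a Na⁺(Li⁺)-only antiporter, which exposes rescue by stray sodium.
3. Standardise inocula by preculturing without KCl at pH 7.0 to OD600 1.0. Transfer 1% into media at both pH values.
4. **Read after 24 hours** at 37 °C, since overnight readings may miss rescue.
5. Require universal growth at pH 7.0 and, among controls, only the positive at 8.0. Otherwise, find the mildest separating pH between 7.5 and 8.5, because batches vary.
6. Verify calls, as these conditions have limited validation. Retest negatives with 87 mM KCl for low-affinity transport, and confirm positives by acridine orange dequenching in everted vesicles with sodium-free KCl.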